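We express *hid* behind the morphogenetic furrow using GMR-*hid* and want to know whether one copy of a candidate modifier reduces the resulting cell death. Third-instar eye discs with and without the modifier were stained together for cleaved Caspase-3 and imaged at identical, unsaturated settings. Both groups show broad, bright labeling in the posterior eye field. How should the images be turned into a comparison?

Hid activates caspases, and the antibody labels the dying cells, so more induced death generally yields more labeled area. Underdetection becomes a concern when normal discs look blank. That calls for checking cleaved Dcp-1 in one's own controls, although its benefit varies between labs. Here both groups have strongly induced death, which Caspase-3 detects well, so the existing stain serves.

Labeled area also scales with tissue size. Therefore, outline the posterior eye field, apply one threshold, and divide positive pixels by total pixels. Compare those fractions between genotypes, using larvae as replicates.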